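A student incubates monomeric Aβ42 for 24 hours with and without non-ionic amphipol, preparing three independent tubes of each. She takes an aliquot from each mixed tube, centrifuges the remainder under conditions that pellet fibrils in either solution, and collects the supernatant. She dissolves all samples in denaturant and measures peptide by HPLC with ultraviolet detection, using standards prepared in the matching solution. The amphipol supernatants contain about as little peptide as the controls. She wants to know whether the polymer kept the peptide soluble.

**1. How should she turn each pair of measurements into a sedimented fraction?**

She should compare each supernatant with the total from the same tube, since that ratio answers her question. First she converts peak areas to concentrations with the matching standards and corrects for dilution. Then she calculates:

Sedimented fraction = 1 − (supernatant concentration / total concentration).

For example, a supernatant at one tenth of the total concentration would give 0.9. She repeats this for every tube, finds the mean and spread for each condition, and estimates the difference between conditions with its uncertainty. She also compares the totals with the starting concentration to catch losses to the tube walls.

**2. Could the amphipol be hiding aggregates from this measurement?**

That problem arises when fibrils are detected with thioflavin T. Aβ42 monomer incubated with amphipol can form abundant fibrils while fluorescence barely rises, possibly because the polymer covers the dye's binding sites. A low reading in that assay needs electron microscopy or another independent check before anyone claims inhibition.

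Here, however, the peptide was separated by centrifugation, dissolved, and measured by its own absorbance. Nothing depends on a dye reaching a fibril surface. She can take the concentrations at face value and needs no imaging to answer her question.

**3. What should she conclude?**

If the totals show good recovery and both sedimented fractions are high, she should report that amphipol did not keep the peptide soluble for 24 hours under these conditions. She should give the buffer, the polymer ratio, and the centrifugal force and time, and state that the polymer was added to monomer. Her result describes sedimentable peptide at one time point, so she should make no claim about aggregate shape or the rate of assembly.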